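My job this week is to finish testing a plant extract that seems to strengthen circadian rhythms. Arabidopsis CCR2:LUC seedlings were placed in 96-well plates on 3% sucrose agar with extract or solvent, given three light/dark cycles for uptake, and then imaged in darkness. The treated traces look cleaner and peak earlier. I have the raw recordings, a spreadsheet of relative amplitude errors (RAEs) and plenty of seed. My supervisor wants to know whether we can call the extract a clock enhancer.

I need to know what the uptake period did to the controls. Cycles in wells can progressively weaken rhythms in darkness and delay them by around an hour each. An extract that prevented this decline would look just like ours, even with both groups waiting equally long.

I will give solvent controls zero, one, two or three cycles in wells, keeping age at recording equal because age and confinement have not been clearly disentangled. I will fit one common window of at least three cycles by FFT nonlinear least squares, then plot damping, second-peak phase, period standard deviation and percentage of failed fits against days in wells.

The spreadsheet average omits unfitted seedlings, so I will also calculate (sum of fitted RAEs + number of failures) / total seedlings, where higher is weaker.

Then I will repeat the treatment with the shortest workable uptake period, adding seedlings to cover the failures I observe. If controls decline with waiting and treated seedlings merely resemble freshly loaded ones, I will describe the effect as protection against that decline.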